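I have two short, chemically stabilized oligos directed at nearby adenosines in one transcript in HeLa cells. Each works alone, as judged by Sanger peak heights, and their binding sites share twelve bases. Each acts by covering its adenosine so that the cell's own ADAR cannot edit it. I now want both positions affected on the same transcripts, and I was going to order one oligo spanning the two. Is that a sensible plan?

The usual approach is to treat overlapping oligos as competitors and replace them with one, and its weakness is that it assumes they must stay bound. Short SNAP-ADAR guides appear to make a lasting edit and leave, so those are best tried together first.

Your oligos, however, protect a site only while they cover it. Both cannot pair with the same twelve bases at once, and a departed blocker leaves no protection behind. Your plan is therefore sound.

1. Design one oligo covering both adenosines, using the same blocking chemistry, and check it for complementarity to other transcripts.
2. Transfect a small dose series beside each original oligo and a non-targeting control, keeping total oligo equal.
3. Sequester residual oligo with complementary DNA before reverse transcription.
4. Calculate G/(A+G) at both positions, and choose the lowest dose that suppresses both adequately.
5. Confirm that transcript abundance and splicing are unchanged.

If substantial editing remains, sequence individual amplicons to count the molecules left unedited at both positions.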